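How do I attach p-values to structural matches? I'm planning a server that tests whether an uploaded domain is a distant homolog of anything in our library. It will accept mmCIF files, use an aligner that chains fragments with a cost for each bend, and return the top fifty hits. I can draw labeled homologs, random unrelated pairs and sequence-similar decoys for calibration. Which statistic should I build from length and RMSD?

Best answer: Before choosing a distribution, consider that your aligner can deform a candidate to improve its fit. A statistic is useful only if chance matches seldom achieve good values, and freedom to deform puts good values within their reach. Calibration can account for that shift, but cannot restore the information that was fitted away.

In proteins, the information lost is how the fragments sit relative to one another. Unrelated domains have plenty of similar fragments, so their RMSD plunges after bending, even when bends carry a cost. With that RMSD, your server would have to admit more decoys to recover the same share of homologs.

Build the statistic from the flexible alignment's matches and a rigid RMSD. Ignore the per-fragment transformations, look up the N matched Cα pairs in the original coordinates, and superpose them in one operation. Disable any automatic removal of distant pairs, since these help to expose decoys.

Define s = RMSD − mN, training m and a threshold to reject the most negatives at, for example, 90% sensitivity. Calculate s in the same way for random unrelated pairs and check that it is approximately normal. Assess the sequence-similar decoys separately, because random pairs are easier to reject. If the normal fit holds, subtract the random pairs' mean from each hit's rigid score, divide by their standard deviation, and report the lower tail as your p-value.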